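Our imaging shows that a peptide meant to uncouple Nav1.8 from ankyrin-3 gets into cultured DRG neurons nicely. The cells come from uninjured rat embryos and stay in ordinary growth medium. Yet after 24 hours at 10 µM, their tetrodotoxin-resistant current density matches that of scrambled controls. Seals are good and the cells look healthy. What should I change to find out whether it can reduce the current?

Most people would raise the dose, but even an active peptide can look inert in resting neurons. Ankyrin-3 seems to preserve the extra surface channels that appear upon sensitization, so change the state of the cells first.

Following the 24-hour treatment, expose both groups to 250 µM 8-Br-cAMP at 37°C for 30 minutes, then patch immediately. Look for lower conductance with peptide than with stimulated scramble. Evidence for this is still sparse, so include unstimulated scramble, and trust a negative result only if stimulation clearly raised control conductance.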